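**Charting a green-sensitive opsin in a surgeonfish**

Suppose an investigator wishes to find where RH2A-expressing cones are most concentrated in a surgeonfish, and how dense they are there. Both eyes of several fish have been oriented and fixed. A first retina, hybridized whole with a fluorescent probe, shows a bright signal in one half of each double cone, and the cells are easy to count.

A retina can label cleanly and still give falsely low densities and displaced peaks, probably because hybridization removes some photoreceptors. The investigator therefore gives each eye a different job. The hybridized retina establishes whether virtually every intact double cone, in all regions, has one RH2A member. If it does, the fixed, unhybridized partner supplies the numbers. Pairs are counted by appearance at some 200 systematic random sites, and RH2A density equals pairs divided by frame area. How much is lost remains poorly known, but regional comparison of the two eyes provides an estimate.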